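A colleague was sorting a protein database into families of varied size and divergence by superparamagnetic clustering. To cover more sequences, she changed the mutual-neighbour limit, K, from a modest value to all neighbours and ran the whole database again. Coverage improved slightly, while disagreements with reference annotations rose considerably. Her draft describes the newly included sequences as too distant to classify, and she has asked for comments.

The totals cannot support that conclusion. Previously clustered sequences also received new links and may account for most of the increase. This is not established for every dataset, so she should calculate it: error change equals change among shared sequences, plus errors among gained ones, minus former errors among lost ones.

If the shared sequences worsened, she should step through K=2, 6, 20, 64 and all neighbours. After each round, she should freeze clusters that melt without splitting and pass on only their most central members and the unassigned sequences.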